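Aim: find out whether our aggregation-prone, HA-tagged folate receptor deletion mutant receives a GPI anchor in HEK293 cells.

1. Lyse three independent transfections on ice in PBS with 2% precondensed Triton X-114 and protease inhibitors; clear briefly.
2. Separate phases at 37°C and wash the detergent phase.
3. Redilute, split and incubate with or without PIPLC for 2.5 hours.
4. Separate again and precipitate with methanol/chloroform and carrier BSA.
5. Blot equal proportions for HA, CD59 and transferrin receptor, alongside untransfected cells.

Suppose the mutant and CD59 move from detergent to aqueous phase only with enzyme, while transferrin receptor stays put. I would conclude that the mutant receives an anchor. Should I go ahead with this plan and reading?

Phase partitioning responds to hydrophobicity, so presence in the detergent phase would prove little alone. An unanchored mutant could sit there because it retains its hydrophobic C-terminal signal, exposes misfolded surfaces or sediments as aggregates with the detergent droplet. However, none of these states should be reversed by PIPLC. Such a protein would behave alike in both halves of the split sample, whereas the proposed result is an enzyme-dependent shift.

Proteolysis could imitate release by separating the HA epitope from a hydrophobic segment. The mock incubation covers proteases in the lysate, while inhibitors and the unmoved transferrin receptor argue against contamination of the enzyme. Substantial clipping would also tend to show as smaller HA bands. Transferrin receptor further shows that phase separation still works after treatment, and untransfected cells establish the identity of the HA signal.

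An unanchored mutant might conceivably travel with an endogenous GPI-anchored partner. That would require a stable association surviving detergent extraction and washing, enough partner to carry a visible share of an overexpressed protein, and a mutant that becomes water-soluble once the partner is cleaved. Nothing stated points to that combination, and indiscriminate aggregation would more probably hinder release.

Aggregation could indeed hide an anchor, through loss during clearing or poor enzyme access, and inositol acylation can make a real anchor resistant to PIPLC. These possibilities would complicate a negative result or an estimate of the fraction anchored, but would not create the positive result described. CD59 confirms that the enzyme works in this mixture.

Go ahead as planned. The risk of a false positive appears low, and the stated pattern would support, with good confidence, the conclusion that at least the extracted, shifting population of the mutant receives a GPI anchor.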